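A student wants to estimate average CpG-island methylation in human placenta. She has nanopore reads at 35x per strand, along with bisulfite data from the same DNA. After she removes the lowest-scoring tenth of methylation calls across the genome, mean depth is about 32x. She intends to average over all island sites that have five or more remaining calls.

**1. What should she count before averaging?**

She should count the island sites that filtering removed. With N calls before filtering and V after, dropout is count(N ≥ 5 and V < 5) divided by all island sites. She should keep the genome-wide cutoff, tally N < 5 separately, and do likewise for promoters and GC-content bins.

**2. Why isn't 32x enough reassurance?**

Mean depth predicts dropout only when calls fail at random, which would cost under 1% of sites here. Some sites instead fail in most reads, so a pipeline like hers can lose around 10% of island positions. That figure has narrow support and may change with caller or chemistry, which is why she needs her own count.

**3. How might her average be wrong, and how can she tell?**

It may be too high, since unmethylated sites seem to vanish preferentially. She should compare bisulfite values for lost sites, survivors with (N − V)/N above 0.10, and other survivors. Looking only at sites both methods report would conceal the loss.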